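A broken chromosome in an Arabidopsis flower bud can look whole during the first meiotic division, probably because its pieces are held against the sister copy. The fragments scatter when sisters part in the second division. Anyone who scores repair early therefore credits the plant with too much.

Nerves on the flight muscles of ageing mutant flies give similar false comfort. A membrane stain shows branches as long as ever, or longer, while their terminals lose synaptic proteins. In both cases, a thing can be in its place without meeting the harder requirement under study.

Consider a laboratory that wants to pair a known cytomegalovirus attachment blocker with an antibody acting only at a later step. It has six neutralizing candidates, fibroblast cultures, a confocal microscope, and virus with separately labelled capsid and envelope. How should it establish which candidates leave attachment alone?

The customary choice would be to count virus bound on ice, which again takes being in place as proof of being secure. This virus attaches in stages, and cold binding probably reports mainly its first loose tether to heparan sulfate. Tethered particles resemble the stained nerve branches, while warming, like the second division, may expose a hidden failure. The laboratory could thus choose a second attachment blocker while believing that it had covered two steps.

Normal binding on ice cannot clear a candidate, since an inhibitor that is inactive there can halve retention at 37°C, although how often this happens is unknown. Split each virus and antibody mixture between 60–90 minutes on ice and 20 minutes at 37°C. Give the warm cells fresh medium with the same antibody for another 100 minutes, then fix them. Count all particles per cell, and separately find the fraction of capsids without envelope signal. Choose a candidate that lowers this penetrated fraction while preserving both binding counts.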